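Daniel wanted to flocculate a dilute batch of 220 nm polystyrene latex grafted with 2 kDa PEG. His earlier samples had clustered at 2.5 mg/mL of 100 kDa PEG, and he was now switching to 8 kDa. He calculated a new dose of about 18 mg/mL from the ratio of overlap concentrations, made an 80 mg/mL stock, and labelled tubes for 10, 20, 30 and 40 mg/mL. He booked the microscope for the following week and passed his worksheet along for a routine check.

Centre the series on 100–125 mg/mL and make a much stronger stock. For this kind of latex, short PEG should be budgeted at 40–50 times the mass concentration of 100 kDa PEG. Daniel's estimate is about sixfold low, and all four tubes would probably remain dispersed.

His arithmetic is sound, but overlap scaling gives only a sevenfold increase, and the hard-sphere formula gives even less. Neither accounts for the grafted layer. Small coils may enter that layer, and its soft repulsion may hide their short-ranged attraction, though this has not been tested. The likely onset also exceeds the overlap concentration of 8 kDa PEG, about 50 mg/mL, where dilute formulas fail.

The worksheet should be revised as follows.

1. Record the estimate as 2.5 mg/mL multiplied by 40–50. Do not correct again for molecular weight, because monomer and mass concentration ratios are identical.
2. Prepare 300 mg/mL stock. Mixed 1:1, a 200 mg/mL stock would barely reach the bottom of the estimate.
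3. Make up 0, 40, 60, 80, 100, 125 and 150 mg/mL final, all at the intended latex concentration, which also influences onset.
4. Hold the tubes near 20 °C, since heating can change how PEG interacts with the beads.
5. Inspect them for sediment starting the same day. Short chains tend to cause fast bulk separation, whereas slowly growing, branched clusters are typical of long chains.
6. Fill in smaller steps around the first positive tube. If there is none, continue upward using a stronger stock or a larger share of it.
7. Dilute the flocs below onset and check that they disperse, as depletion flocs should.

Support for the multiplier is slim and confined to one particle type. Daniel should use it to place this series and should not carry it over to bare beads, other coatings or adsorbing polymers.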